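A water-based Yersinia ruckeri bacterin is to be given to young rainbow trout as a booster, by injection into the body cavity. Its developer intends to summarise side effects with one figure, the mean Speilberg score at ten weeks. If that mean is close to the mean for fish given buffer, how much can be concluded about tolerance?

A mean contains only what its individual scores contain, and Speilberg scores mainly encode adhesions. Pigment counts only at grades 5–6, and fluid never counts. Thus juvenile trout at 15 °C score low three weeks after Aeromonas salmonicida bacterin, although pigment spots are common with the plain preparation and most fish are fluid-distended when it includes CpG. That distension vanishes by ten weeks.

Matching low means therefore show only that late adhesions are slight or absent. To recover the rest, record distension and fluid directly, and add separate pigment and adhesion grades from 0 (none) to 3 (extensive). Do so at three and ten weeks, with buffer-injected and uninjected controls kept alike.

Is this sure to uncover something? The scale's omissions are certain, but how often a Yersinia bacterin causes these reactions isn't established. Check with a blinded examiner at three weeks: more pigment or fluid than after buffer, at similarly low scores, reveals a missed reaction. Replace the single figure with all three findings at both times.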